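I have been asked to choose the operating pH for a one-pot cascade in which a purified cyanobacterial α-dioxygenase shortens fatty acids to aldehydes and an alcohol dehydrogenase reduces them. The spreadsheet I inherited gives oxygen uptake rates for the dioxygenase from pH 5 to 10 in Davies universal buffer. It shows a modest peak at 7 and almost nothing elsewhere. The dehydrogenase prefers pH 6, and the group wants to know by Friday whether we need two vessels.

I cannot justify a second vessel from this curve. α-Dioxygenases can lose much of their activity in phosphate and in some sulfonate Good's buffers, and the Davies mixture puts phosphate in every tube. Inhibition may change with protonation, so a broad plateau can look like a spike, even after scaling to the maximum.

I will remeasure in single 0.1 M buffers: acetate at pH 6, Tris–HCl at 7, 8 and 9, and glycine–NaOH at 9 and 10. Each assay gets 2 mM myristic acid and 1% Triton X-100 at 25 °C. Acetate at 6 and Tris at 7 buffer weakly, so I will read the pH before and afterwards.

The most telling comparison is Davies against Tris at pH 7, using one enzyme batch. A much slower rate in Davies would disqualify the old curve. I will also compare Tris with glycine at 9 and plot each buffer separately.

Few homologues have been examined, so ours needs this direct check. If it works well in acetate at 6, one pot remains an option.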